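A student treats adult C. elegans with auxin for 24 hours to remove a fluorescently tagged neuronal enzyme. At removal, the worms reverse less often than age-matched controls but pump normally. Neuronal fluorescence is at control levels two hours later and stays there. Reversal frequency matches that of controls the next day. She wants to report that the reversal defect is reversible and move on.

Question 1. What could a hasty claim of recovery get wrong in an auxin experiment?

Answer. It could overlook a function that fails after washout. This happens when a behaviour responds slowly to protein loss and the protein stays low long enough after removal for that delay to run out. In that case, one maps each behaviour's onset under continuous auxin before interpreting the washout.

Question 2. Does that condition hold for this enzyme?

Answer. No. The enzyme is fully back within two hours, so washout adds very little to a whole day of depletion. There is no long, hidden stretch of low protein during which pumping would be expected to give way. The end of exposure is a fair stand-in for the end of depletion.

Question 3. How should she analyse and report the work?

Answer. She should make the ordinary comparison of treated worms with age-matched controls at removal and the next day, giving differences and confidence intervals. She can report that reversals recovered after the enzyme returned and that pumping was normal after 24 hours of treatment. Her claim needs no additional onset series.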